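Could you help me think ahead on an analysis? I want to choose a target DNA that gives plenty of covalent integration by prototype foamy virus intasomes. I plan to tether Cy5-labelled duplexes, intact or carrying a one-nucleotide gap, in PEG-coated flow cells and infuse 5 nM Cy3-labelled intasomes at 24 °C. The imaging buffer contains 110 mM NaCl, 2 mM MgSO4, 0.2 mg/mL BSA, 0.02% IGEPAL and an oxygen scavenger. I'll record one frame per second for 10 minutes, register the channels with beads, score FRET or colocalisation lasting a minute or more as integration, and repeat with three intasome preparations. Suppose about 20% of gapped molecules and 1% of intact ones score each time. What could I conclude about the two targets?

I picture an intasome entering the flow cell with magnesium available and its viral DNA ends ready to react. Ten minutes at 24 °C with BSA should leave it active. On an intact duplex, it binds, slides and usually leaves, because strand transfer requires a sharply bent target. A gap offers a flexible site where capture and joining should be easier. Once joined, the complex stays put.

Could it sit there for a minute without reacting? Duration alone doesn't prove a bond, and a gap could stabilise binding. But to erase a twentyfold difference, about 95% of the gapped events would have to be unreacted while all the intact ones were real. That seems unlikely for an active enzyme holding bent DNA in magnesium. Surface sticking should be low with PEG, BSA and detergent, and the intact target caps that shared background near 1%. Bleaching could cut some real events short, but should affect both targets similarly.

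I would conclude that the gapped duplex is much the better integration target, roughly twentyfold by this score, and choose it. The score doesn't distinguish joining of one viral end from both, so I would size the products on a gel if that matters downstream.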